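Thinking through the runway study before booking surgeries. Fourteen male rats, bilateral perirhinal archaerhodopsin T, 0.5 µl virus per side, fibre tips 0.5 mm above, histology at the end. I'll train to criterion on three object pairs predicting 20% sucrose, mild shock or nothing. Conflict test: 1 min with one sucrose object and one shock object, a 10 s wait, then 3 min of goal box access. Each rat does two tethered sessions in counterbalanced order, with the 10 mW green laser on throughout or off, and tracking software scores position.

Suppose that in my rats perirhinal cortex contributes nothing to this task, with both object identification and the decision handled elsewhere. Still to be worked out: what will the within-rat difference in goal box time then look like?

Picture the session as your rat meets it. He is tethered as usual, inspects two familiar objects for a minute, waits ten seconds and then decides how far to approach. With the laser on, some perirhinal neurons are suppressed, but on your assumption he identifies and weighs the objects just as well.

He also receives 250 seconds of light. At 10 mW, tissue near each tip probably warms by roughly 1–2 °C, levelling off early in the trial. That can alter local firing, but the warmest tissue lies in and just above cortex he doesn't need. To change his choice, heat would have to disturb structures such as the amygdala or hippocampus, where warming a millimetre or more away should be only a fraction of a degree. Opsin spread there should also be limited with a well-placed 0.5 µl injection, which your histology will check.

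He may notice a green glow, but it has never predicted sucrose or shock, and has been steady for 70 seconds when the goal box opens. Brief orienting is likelier than a sustained change in approach, especially with shielded connectors.

You should expect laser-on minus laser-off differences scattered around zero. Individual rats may differ considerably between sessions, but counterbalancing seven per order should cancel the average effect of retesting.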